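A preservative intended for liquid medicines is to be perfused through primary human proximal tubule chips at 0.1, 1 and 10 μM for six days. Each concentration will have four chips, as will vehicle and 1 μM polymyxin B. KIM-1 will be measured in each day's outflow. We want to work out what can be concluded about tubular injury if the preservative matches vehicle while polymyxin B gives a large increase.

Begin with what produces the reading. Assume, as a simplified model, that N attached cells each release KIM-1 at an average rate s into a flow Q, and that the assay recovers a fraction r. The measured concentration is then

C = r × N × s / Q.

At equal flow, the ratio of treated to vehicle readings is the product of the ratios for r, N and s. A product near one does not require each factor to be near one. Fewer cells, suppressed shedding or poor recovery could each hide injury, and noise could conceal a modest rise. These are possible explanations, but the mismatch itself does occur: C14 benzalkonium chloride can kill primary cells in Nortis chips without clearly raising KIM-1.

Polymyxin B shows that the product increases under polymyxin B. It fixes none of the factors under the preservative, so we need a separate observation of the cells in those very chips, at every dose.

On day six, perfuse each lumen with 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 in PBS with calcium and magnesium, at 5 μL/min for 20 minutes. Incubate for 10 minutes at 37 °C. In at least three random regions per tubule, count total nuclei T and dead cells D. This gives

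percent viability = 100 × (T − D) / T.

Regions share a tubule, so each chip contributes one replicate.

A detached cell drops out of both T and D. A tubule that lost half its cells could therefore still score near 100%, which means that T must also be compared with vehicle over equal areas.

Finally, healthy cells are informative only if the preservative reached them. Measure parent and metabolites in inlet medium and effluent by LC–MS/MS, and estimate device losses with a cell-free chip.

Conclude that there is no detectable injury only when KIM-1 has not risen, death has not increased, nuclei are retained and exposure is confirmed.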